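Can you prepare a cell without changing it? Researchers cataloguing cartilage proteins first digest the tissue overnight to release its cells. Being alive, the cells spend the night making stress proteins, which then enter the catalogue at inflated levels. Light fixation before digestion heads this off.

Electrophysiologists find that ordinary pipetting and fresh medium raise blisters on an engineered line called BeHAPe, probably because of an accidental mutation. The blisters frustrate recording, and softer handling partly helps. Both groups are dealing with material that answers back.

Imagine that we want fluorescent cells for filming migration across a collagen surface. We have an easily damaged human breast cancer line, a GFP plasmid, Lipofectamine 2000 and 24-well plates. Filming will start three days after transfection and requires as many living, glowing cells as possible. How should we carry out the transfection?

Our counterpart to digestion and pipetting is the dose of lipid and DNA. Sensitive cells can answer it with apoptosis, a suicide programme executed by enzymes called caspases. The dead float away, leaving a sparse field and the impression that the line takes up DNA badly. Fixation is useless for a film, and the provoking step is essential, so we must interrupt the response in living cells.

The pan-caspase inhibitor Q-VD-OPh does this, and can markedly increase both the survivors and the fraction that glow. Add it to complete medium at 100 µM, 20 minutes before the lipid and DNA. Maintain it for 48 hours, including through any feeding, then wash twice and use ordinary medium. Check the gain against solvent-only wells, counting detached cells too. Because rescued cells may remain stressed, compare their movement with that of untransfected cells.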